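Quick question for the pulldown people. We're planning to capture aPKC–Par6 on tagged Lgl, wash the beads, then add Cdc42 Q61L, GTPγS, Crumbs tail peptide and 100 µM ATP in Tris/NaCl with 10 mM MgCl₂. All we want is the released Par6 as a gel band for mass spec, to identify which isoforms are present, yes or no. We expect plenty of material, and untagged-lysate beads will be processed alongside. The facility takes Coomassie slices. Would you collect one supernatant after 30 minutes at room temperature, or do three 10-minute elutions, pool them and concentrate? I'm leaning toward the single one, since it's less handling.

Three elutions would earn their extra handling if you were short of material or if released complex rebound so readily that fresh buffer pulled off much more. You expect plenty, though, and identification from a Coomassie band does not require complete recovery. Your mix also works against rebinding, since Cdc42 and the Crumbs peptide stay present to favor release, while ATP and magnesium let aPKC phosphorylate Lgl. At 100 µM, ATP should be in ample excess over the captured protein in an ordinary pulldown.

Both schedules give the beads thirty minutes in total, so splitting the time buys no extra reaction time. It mainly recovers a little more liquid from between the beads, while tripling the volume and adding a concentration step in which protein can be lost. Cdc42 Q61L hydrolyzes GTP poorly and has GTPγS available, so it should not need refreshing, and half an hour at room temperature is mild for washed material.

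Isoforms might come off at somewhat different rates, which would matter if you were comparing their amounts. For a yes-or-no identification with abundant material, partial release should usually be enough. A very scarce isoform could be missed either way, and pooling is unlikely to change that much.

The added Cdc42 will be in the supernatant, but the gel separates much of the reagent protein, and mass spec can identify Par6 from its own peptides even in a mixed slice. Your untagged-lysate beads already address whether Par6 turns up through nonspecific binding to the resin.

I would collect the single supernatant after 30 minutes, as you were leaning toward doing, and run it for the facility.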